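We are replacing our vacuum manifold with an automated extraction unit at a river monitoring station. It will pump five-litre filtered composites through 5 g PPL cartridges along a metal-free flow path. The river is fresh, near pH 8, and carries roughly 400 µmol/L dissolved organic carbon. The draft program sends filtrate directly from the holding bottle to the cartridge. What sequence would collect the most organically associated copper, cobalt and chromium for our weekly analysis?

The direct transfer means your sorbent sees water at pH 8, where most organic ligands carry a charge and escape with their metals. Automation does not alter that chemistry. Add an acid dosing stage, because protonating the ligands improves carbon retention about fourfold, more than repaying the complexes that dissociate.

The gain in metal equals the gain in carbon multiplied by the fold change in the extract's metal/carbon ratio. For copper, that is roughly 4 × 0.5 = 2. Cobalt should rise about fourfold, and chromium by tens of times.

1. After filtration, divert portions for organic carbon and total dissolved metals.
2. Dose the holding bottle with trace-metal-grade HCl and mix. Allow loading only once a side sample reads pH 2.
3. Prime the sorbent with methanol and then 0.01 M HCl.
4. Pump slowly. Your 2 mmol of carbon is comfortably below the limit of about 1 mmol per gram.
5. Flush with two cartridge volumes of 0.01 M HCl, then blow dry with nitrogen.
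6. Deliver at least 25 mL methanol through the cartridge into a tared vessel, and convert eluate mass to volume.
7. Take an aliquot to dryness, add 1 M nitric acid with a rhodium internal standard, sonicate for 10–15 minutes, and measure by ICP-MS.
8. Divide blank-corrected extracted metal by the dissolved metal loaded. If totals involve chelating resin, UV-digest first, or cobalt can read severalfold low.

These expected gains have a narrow evidence base, so commission the unit with replicate runs with dosing on and off. Include system blanks, particularly for chromium. Copper and cobalt recovery may still be only a tenth or less.

Log the output as PPL-extractable metal at pH 2. Keep an undosed program for studying intact complexes, and for copper and nickel at salinities around 17 or higher, where acid no longer helps them.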